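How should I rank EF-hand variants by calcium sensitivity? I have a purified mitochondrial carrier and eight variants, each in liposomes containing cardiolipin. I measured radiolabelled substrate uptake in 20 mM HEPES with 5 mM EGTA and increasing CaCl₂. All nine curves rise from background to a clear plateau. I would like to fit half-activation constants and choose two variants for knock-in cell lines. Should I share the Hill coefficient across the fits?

Repeat the titration with about 1.5 mM free Mg²⁺ at every point before fitting anything. Anionic lipids need counter-charges, and in your buffer EGTA can abolish uptake, apparently by destabilising the vesicles. Calcium restores it, so your constants could describe the membrane, whichever Hill coefficient you use.

Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂, and keep magnesium in the column and wash buffers. Recalculate the totals at each point with a two-metal chelator calculator, using your pH, temperature and ionic strength, because calcium displaces magnesium from EGTA. Readjust the pH after adding calcium.

Titrate the transport domain alone alongside the wild type. If it responds similarly, the EF-hands are not responsible. Also include a folded mutant with alanines replacing the calcium-coordinating residues, and normalise initial rates to incorporated protein.

Fit and rank only if the wild type still responds and both controls stay flat. This artefact is known from one carrier, so those controls must settle your case. If the wild-type curve flattens, this assay gives you no calcium sensitivity to rank.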